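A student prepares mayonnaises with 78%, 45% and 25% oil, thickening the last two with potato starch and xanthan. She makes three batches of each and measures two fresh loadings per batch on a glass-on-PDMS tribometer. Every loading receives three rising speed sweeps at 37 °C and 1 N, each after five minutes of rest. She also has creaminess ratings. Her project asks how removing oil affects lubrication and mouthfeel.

Question 1. How should she reduce the eighteen curves for each recipe?

Answer. She should produce three mean curves, one per sweep number, and above all she should keep the first. At each speed, the mean for sweep k is the sum of its six friction coefficients divided by six, with a standard deviation from those same values. Conclusions about recipes rest on the three independent batches.

Her fixed schedule gives equally numbered sweeps the same history. Consecutive sweeps, however, see mayonnaise that has been sheared and warmed for progressively longer. The thickened recipes can lose proportionally more friction and approach the full-fat curve after just one sweep. Treating that sweep as disposable running-in would flatter them, and averaging all eighteen curves would shrink the contrast. Thickened emulsions may need to break down before releasing an oil film, although that explanation is unconfirmed.

Question 2. How should she compare the recipes and relate them to creaminess?

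Answer. She should make three plots of friction against log speed, each showing all recipes for one sweep. Within each plot, she should find the low-speed boundary peak, where differences may be greatest. Curves may converge near the minimum and mainly reflect viscosity at high speed. For every loading, she should subtract the third-sweep peak from the first-sweep peak, divide by the first and compare this fractional loss among recipes.

She can explore creaminess against friction at every speed, sweep by sweep. Three recipes provide very weak evidence, however, and no sweep is an established stand-in for eating, so any correlation needs testing on new mayonnaises.

Question 3. How can she tell whether the pins caused a fall in friction?

Answer. She should run both loadings of a batch on one pin set, cleaning between them. If the second loading starts high again, permanent wear cannot account for the fall. Recipe-dependent falls further implicate the sample, although running-in may contribute. A fall restricted to new pins suggests conditioning, and she may exclude sweep 1 if that is its only cause. Merging sweeps requires that they agree within replicate scatter for all three recipes.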